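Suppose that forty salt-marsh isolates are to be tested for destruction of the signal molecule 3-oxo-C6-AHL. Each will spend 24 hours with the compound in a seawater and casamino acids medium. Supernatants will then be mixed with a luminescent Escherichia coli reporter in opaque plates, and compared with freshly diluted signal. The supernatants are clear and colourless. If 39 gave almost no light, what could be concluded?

Absorption of light by the samples is the familiar concern, but clear, colourless liquids will absorb very little. The weakness lies in the comparison: the samples have spent a day in medium, while the reference has not. Whenever activity is inferred from a loss, every difference between sample and reference is a candidate for that loss. Here the cells, the medium and the waiting are inseparable, and any error will exaggerate the number of degraders.

There is specific reason to doubt the medium. Cell-free seawater versions of R2A and casamino acids media can abolish the response of another reporter, CV026, to 10 μM C6-AHL. Alkaline opening of the lactone ring and interference with the reporter are both possible, but neither is established. For a different signal and reporter, the same outcome is a suspicion, which 39 positives would strengthen. The result would not show that any isolate degrades the compound.

To settle the matter, incubate the signal in sterile medium for the full 24 hours, and do likewise in phosphate-buffered saline (PBS). If only PBS preserves the response, keep the seawater medium for growth alone. Centrifuge 0.5 mL of each culture at 7,000 × g for five minutes, wash once, and resuspend in 0.5 mL of PBS containing the signal. After incubation, confirm a pH below 7.5, and judge each isolate against signal incubated equally long in cell-free PBS.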